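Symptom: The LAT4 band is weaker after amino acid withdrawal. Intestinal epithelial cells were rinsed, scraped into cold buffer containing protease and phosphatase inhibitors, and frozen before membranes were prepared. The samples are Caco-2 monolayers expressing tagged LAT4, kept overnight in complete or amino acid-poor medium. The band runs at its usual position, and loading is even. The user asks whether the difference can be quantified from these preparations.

A fainter band arises when cells contain less protein or when protein is lost during preparation. Such loss is a concern with mucosa scraped from an animal's intestine, where ruptured cells probably encounter luminal digestive proteases. That material needs thorough washing and villus release with cold EDTA.

These monolayers grew in culture, without pancreatic secretions or gut contents, so scraping them is appropriate. Keep your preparations. Measure the bands within the detector's linear range, normalize to the loading control, and compare independent cultures. A consistent decrease can be read as less LAT4 in the membrane fraction.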